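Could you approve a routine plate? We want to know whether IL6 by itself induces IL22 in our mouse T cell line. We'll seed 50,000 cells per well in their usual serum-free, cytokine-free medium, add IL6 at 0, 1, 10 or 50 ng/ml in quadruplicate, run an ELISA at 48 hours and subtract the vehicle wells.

Whenever cells are stimulated in their growth medium, I look at what comes along with it. A supplement can do nothing visible alone yet magnify the response to a stimulus, and that extra signal survives baseline subtraction.

In lymphocyte cultures, the candidate is IL7. Ordinary maintenance doses synergize with IL6 to induce IL22 in one mouse line, making IL6 look stronger than it is. Cells kept in IL7 therefore need washing and testing with and without it, alongside viable counts.

But the supplement has to be there to do this, and your cells are both grown and assayed without added maintenance cytokines or serum. You have no IL7 to wash out. Run the plate as written, and subtract the vehicle wells.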